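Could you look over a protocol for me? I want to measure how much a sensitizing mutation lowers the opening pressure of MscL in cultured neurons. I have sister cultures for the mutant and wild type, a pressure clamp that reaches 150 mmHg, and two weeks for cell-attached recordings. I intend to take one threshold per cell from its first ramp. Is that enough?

A single ramp could make a sensitized channel look ordinary. In rat cortical neurons, wild type and G22S start producing small, bursting partial currents at almost the same suction. Their difference, around 50 mmHg, shows in full responses, the bigger, smoother currents that end abruptly when you let go. Other mutants and cell types need their own check.

Spend your first sessions repeating one ramp about ten times on a few patches of each variant, and chart shape and threshold against repeat number. Partial currents often seem to give way to full ones, though that rests on informal observation.

Have someone unaware of the variant classify the sweeps. Compare full thresholds with the cell as your replicate, and state how many patches gave none, since your usable sample will shrink. Then check some excised patches. G22S should match its full threshold to within about 10 mmHg, while wild type has no established margin.

Should thresholds keep sliding, compare matching cycles. Otherwise, base your estimate on the stable full responses, however late they arrive.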